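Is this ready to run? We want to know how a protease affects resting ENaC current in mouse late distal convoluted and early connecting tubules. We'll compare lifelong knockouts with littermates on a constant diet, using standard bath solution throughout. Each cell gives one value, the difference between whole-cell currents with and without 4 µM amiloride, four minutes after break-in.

Most people would ask about seal leak, but your amiloride subtraction removes a steady leak.

A single reading of a protease effect does resemble a risky design, in which a response is triggered and subsides before anyone measures it. With added trypsin, ENaC current usually peaks within 3–5 minutes and then falls, probably through degradation, and segments further downstream also run up spontaneously. Those experiments need continuous amiloride cycling, a +3 minute reading normalised to −1 minute, and subtraction of the mean mock ratio.

To miss an activation peak, though, you must first set one off. Your protease is present or absent for life, and nothing in the bath starts a round of cleavage. You are comparing standing currents at a matched time. Run it as written, and compare the absolute amiloride-sensitive currents between genotypes.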